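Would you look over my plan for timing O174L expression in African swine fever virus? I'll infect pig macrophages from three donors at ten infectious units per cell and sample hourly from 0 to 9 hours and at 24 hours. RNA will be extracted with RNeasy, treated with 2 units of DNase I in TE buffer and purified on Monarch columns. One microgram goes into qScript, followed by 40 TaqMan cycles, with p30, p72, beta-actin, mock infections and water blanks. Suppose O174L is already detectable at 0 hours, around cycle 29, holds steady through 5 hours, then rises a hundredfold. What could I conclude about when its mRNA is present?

Your workflow suits cellular transcripts, where residual DNA is scarce and primers can often span an intron. African swine fever virus has a DNA genome without introns, so your assay cannot distinguish O174L cDNA from genome. Ten infectious units per cell also delivers plenty of DNA, and RNeasy does not remove it all.

That leaves you relying on the DNase, which needs magnesium and calcium. TE supplies neither and chelates any traces, so as written, digestion will be poor, and the Monarch column can carry DNA through. Cycle 29 needs only roughly hundreds to thousands of copies, well within likely carryover. Mocks and water blanks contain no viral genomes, so they will look clean regardless.

A signal present at 0 hours, flat through 5 and then rising is just what incoming genomes followed by DNA replication would give. Virion-associated RNA is possible but less likely, and the rise could mix new genomes with real transcripts.

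You therefore couldn't conclude when the mRNA is present, and the early plateau is most likely DNA. Repeat the digestion in the proper magnesium and calcium buffer, then run no-reverse-transcriptase controls for each viral target at every time point. Count only signals at least five or so cycles earlier than those controls, and compare that timing with p30 and p72.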